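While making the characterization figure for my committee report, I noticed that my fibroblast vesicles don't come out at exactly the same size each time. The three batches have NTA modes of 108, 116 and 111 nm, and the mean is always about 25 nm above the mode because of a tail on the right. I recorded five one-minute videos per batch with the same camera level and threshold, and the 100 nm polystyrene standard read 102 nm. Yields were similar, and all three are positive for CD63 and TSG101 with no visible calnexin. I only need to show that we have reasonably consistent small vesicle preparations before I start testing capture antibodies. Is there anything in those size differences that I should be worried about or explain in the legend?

No, there's nothing to worry about. Modes of 108, 116 and 111 nm average about 112 nm with a CV under 4%, which is within ordinary NTA repeatability. You could see that much spread by measuring one batch three times, and your standard read where it should.

A mean about 25 nm above the mode is also expected. Vesicle size distributions are usually skewed to the right, so the larger particles pull the mean up while leaving the peak in place. Having the same offset in every batch, with similar yields and matching markers, supports your claim of consistency.

For the figure, I'd overlay the three distributions, each averaged across its five videos, and put the blots alongside. Calculate the summary with n = 3, since the videos are technical replicates. No significance test is needed, and the legend only has to describe the result:

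"Size distributions of three independent fibroblast small extracellular vesicle preparations measured by NTA. Each curve is the average of five 60-second videos acquired and analyzed with identical settings. Modal diameters were 108, 116 and 111 nm (mean ± SD, 112 ± 4 nm). A 100 nm polystyrene standard measured 102 nm. All preparations were positive for CD63 and TSG101, and calnexin was not detected."

Put the instrument, software version, camera level, threshold and dilution in the methods. If you have a cell lysate lane, show it, because it demonstrates that the calnexin antibody worked.

You can go ahead with the capture antibodies. Compare them on one batch at equal particle input, using single-use aliquots, then confirm the best on the other two. CD63 makes a sensible positive capture control, whereas TSG101 is inside the vesicles and won't be accessible while they're intact.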